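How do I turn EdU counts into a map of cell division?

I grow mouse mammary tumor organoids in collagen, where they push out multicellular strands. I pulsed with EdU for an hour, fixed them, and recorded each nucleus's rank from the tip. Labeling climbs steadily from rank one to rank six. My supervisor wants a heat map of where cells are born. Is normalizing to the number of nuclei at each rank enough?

Best answer: EdU records where a cell copies its DNA, and division comes several hours later, possibly somewhere else. In invading strands, G2 cells can trade places with those ahead of them. That can erase or reverse a follower excess, however carefully you normalize.

Build the heat map from the phospho-histone H3-positive fraction at each rank. Also count G2 cells, which have cytoplasmic cyclin B1 but no phospho-histone H3, and cycling cells, which have Ki-67. Calculate G2/S, using EdU for S, and M/Ki-67. Both should be level if cells stay put and phase lengths are uniform. Ratios that climb toward the tip point to drift, even if quiescent leaders flatten the raw counts. Two-color FUCCI cannot substitute, because S and G2 share a color.

The effect has not appeared consistently across labs, so test it by filming your organoids. Count divisions per cell-hour by position, which rules out tip mitoses merely lasting longer. Then line up roughly a hundred tracks at division and average signed velocity relative to the moving tip. Drift appears as forward movement confined to the last few hours.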